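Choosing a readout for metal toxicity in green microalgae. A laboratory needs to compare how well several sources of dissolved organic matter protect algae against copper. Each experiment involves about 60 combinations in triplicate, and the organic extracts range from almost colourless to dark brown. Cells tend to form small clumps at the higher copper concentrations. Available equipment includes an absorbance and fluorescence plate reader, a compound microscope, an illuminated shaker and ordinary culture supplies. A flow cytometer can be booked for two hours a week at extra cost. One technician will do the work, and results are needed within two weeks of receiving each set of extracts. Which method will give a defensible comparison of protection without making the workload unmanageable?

Use in vivo chlorophyll fluorescence (about 440 nm excitation, 680 nm emission), read daily for 72 hours, to calculate growth rates. Four 96-well plates will cover it, and steady quenching by brown extracts largely cancels out of the rates.

- Give each extract concentration a cell-free blank and a copper-free control, which also accounts for shading.
- Use buffered, EDTA-free medium, match extracts by dissolved organic carbon, and equilibrate them with copper overnight.
- Resuspend and read several positions per well to average out clumps.
- Compare protection as shifts in copper EC50.

Copper can alter fluorescence per cell, so check about a dozen wells by microscopy, including the darkest and most clumped. If they disagree, switch to extracted chlorophyll from filtered cells. Skip cytometry, which counts clumps as single events.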